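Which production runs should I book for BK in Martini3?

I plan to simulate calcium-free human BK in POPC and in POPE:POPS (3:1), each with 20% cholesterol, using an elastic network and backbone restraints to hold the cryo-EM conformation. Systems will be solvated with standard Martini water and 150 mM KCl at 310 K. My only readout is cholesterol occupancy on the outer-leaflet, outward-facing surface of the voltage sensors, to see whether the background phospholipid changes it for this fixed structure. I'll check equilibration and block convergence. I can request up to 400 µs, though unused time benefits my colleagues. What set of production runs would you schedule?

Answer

The booking depends on how often cholesterol turns over at that surface. Martini lipids diffuse at a few tens of square nanometres per microsecond, so cholesterol explores a BK-sized patch within a few microseconds. On an exposed helix face, I would expect visits lasting tens to hundreds of nanoseconds, occasionally a microsecond. Buried pockets between subunits could be far slower, but your readout excludes them.

Leaflet balance could set a longer clock, because POPC and POPE:POPS may distribute cholesterol differently around an asymmetric protein. However, Martini cholesterol typically flips on microsecond or shorter timescales, so discarding the first couple of microseconds should cover most of that relaxation, and your equilibration check would expose remaining drift. Slow voltage sensor motion would be the other argument for long trajectories, but the network and restraints remove it, appropriately for a question about one fixed structure.

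That leaves precision. Four runs with 8 µs retained from each, multiplied by four sensors, give 128 µs of sensor observation per membrane. The sensors are far enough apart, and cholesterol at 20% is plentiful enough, to treat them as roughly independent. With correlation times of 0.1 to 0.5 µs, you get about 130 to 640 effective samples. For a half-occupied site, the standard error on the difference between membranes is then around three to six percentage points. That should resolve a shift from 40% to 60%. Spending the whole allocation would only roughly halve the error, chasing differences small enough that the force field itself limits their interpretation.

I would schedule four independent 10 µs runs per composition, each from a separately built membrane, treating the first 2 µs as equilibration and taking error bars across runs. That is eight runs and 80 µs in total. I am fairly sure it will either reveal a substantial phospholipid effect or show that any effect is modest, so leave the other 320 µs to your colleagues.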